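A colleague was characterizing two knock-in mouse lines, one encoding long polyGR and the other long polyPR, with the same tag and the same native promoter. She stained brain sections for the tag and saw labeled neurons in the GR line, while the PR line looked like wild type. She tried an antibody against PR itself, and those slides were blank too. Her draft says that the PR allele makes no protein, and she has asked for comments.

Slides like these arise whenever fixed tissue offers too little accessible epitope, and that can happen with long polyPR even while it is being expressed. Both antibodies depend on that accessibility, so the second blank is not independent confirmation. The GR slides show only that the tag protocol works on polyGR.

The draft needs two more measurements. She should compare the lines by RT-qPCR, with one primer across an upstream exon junction and one in the shared tag. More importantly, she should homogenize unfixed brain in RIPA with 2% SDS, sonicate, and spin at 13,000g for 20 minutes at room temperature. The supernatant goes into a sensitive PR sandwich immunoassay, with wild type defining background and the GR line testing specificity.

If the lysate is positive, her sentence should read "polyPR is expressed, and its localization is unknown," and phenotyping should continue. If it is negative, she should check assay sensitivity and repeat integrity. She should avoid asserting a mechanism, since the evidence is limited and both conformation and lower abundance remain possible.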